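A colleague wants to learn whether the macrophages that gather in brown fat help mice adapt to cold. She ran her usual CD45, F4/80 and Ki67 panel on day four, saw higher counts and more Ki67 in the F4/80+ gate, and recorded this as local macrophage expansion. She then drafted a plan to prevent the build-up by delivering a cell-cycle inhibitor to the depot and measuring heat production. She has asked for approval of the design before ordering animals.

The order should wait, because the design assumes that the dividing cells are macrophages. Her gate also holds monocyte-derived dendritic cells, which increase with cold. Single-cell expression points to dendritic cells as the main cycling immune population, with macrophages probably arriving by recruitment. The inhibitor could thus leave macrophage accumulation intact while suppressing dendritic cells and other dividing cells. Any change in heat production would be credited to the wrong population, and no change would say little about macrophages.

She should first run a pilot with a two-hour EdU pulse on day three or four. After excluding eosinophils and monocytes, she should separate CD64+MerTK+ macrophages from the remaining CD11c+MHCII+ dendritic cells, resolving the monocyte-derived subset with CD11b and CD209a. Each needs a count per depot and an EdU+ fraction in warm and cold animals. Tracing monocytes alone would label both populations.

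The pilot also tests the dendritic cell explanation, which so far rests on transcripts. If macrophage labelling rises, targeting division has a basis. If it does not, she should test recruitment as the route to block.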